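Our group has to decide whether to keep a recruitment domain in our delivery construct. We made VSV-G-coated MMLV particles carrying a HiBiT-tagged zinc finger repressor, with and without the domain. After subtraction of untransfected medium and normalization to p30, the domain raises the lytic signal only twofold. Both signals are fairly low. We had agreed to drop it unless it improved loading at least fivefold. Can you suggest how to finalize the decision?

Lytic HiBiT readings from MMLV/VSV-G particles can include light that is independent of the tag and absent from untransfected medium. A shared background pulls ratios toward one, and dividing by p30 does not remove it. If background made up nine tenths of your lower reading, your twofold gain would really be about elevenfold. Keep the domain until you have checked.

Prepare untagged versions of both designs in parallel with the tagged ones, about three independent batches each, using the same concentration procedure. Measure p30, then run everything on a single plate at full, one-tenth and one-hundredth strength, including buffer and standards. For each design, take buffer-corrected values in the linear range and calculate specific signal as tagged reading − untagged reading × (tagged p30/untagged p30).

Require each result to exceed three standard deviations of its untagged batches at matching input. If both pass, apply your fivefold rule to specific signal per unit p30. If either fails, that cargo is undetected above particle background and you have no reliable ratio. Check weak signals by immunoblotting for the repressor before deciding.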